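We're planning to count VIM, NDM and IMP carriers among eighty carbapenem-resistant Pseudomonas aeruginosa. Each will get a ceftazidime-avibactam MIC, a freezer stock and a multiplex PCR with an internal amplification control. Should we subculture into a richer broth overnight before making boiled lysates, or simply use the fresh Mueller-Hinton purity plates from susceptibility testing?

Inhibition by crude lysate is the common concern, and your internal control would expose it.

Classifying isolates grown on susceptibility medium does give me pause, since a medium lacking an enzyme's cofactor can disguise its owner. Some metallo-β-lactamase producers test susceptible to ceftazidime-avibactam, apparently through zinc shortage, and get counted as negatives.

That error requires a count based on the enzyme doing its work. Yours comes from DNA, and every isolate gets PCR whatever its MIC. The gene is there to amplify however little zinc the colony had, so richer broth would only cost you a day.

Use the purity plates, boil the colonies as usual, and count carriers from the PCR.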